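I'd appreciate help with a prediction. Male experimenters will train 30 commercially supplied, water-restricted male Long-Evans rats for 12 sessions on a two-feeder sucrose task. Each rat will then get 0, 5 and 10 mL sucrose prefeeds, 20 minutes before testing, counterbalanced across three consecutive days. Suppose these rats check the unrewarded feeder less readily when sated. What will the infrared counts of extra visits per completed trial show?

The infrared beams register entries at each feeder, so an extra visit is recorded when a rat checks the other feeder before starting its next trial. Dividing by completed trials matters because prefed rats will probably work less, which would lower the raw count even if their tendency to check were unchanged.

Could the male experimenters, or the rats' sex or supplier, produce an apparent prefeeding effect? They might influence the overall level of checking, but they would have to change with prefeed volume to create a difference between doses. Here each rat is its own control, those conditions stay the same across the three days, and counterbalancing spreads any practice or day effects across the volumes.

You should therefore see extra visits per completed trial fall as the prefeed increases: highest after 0 mL, lowest after 10 mL and probably intermediate after 5 mL, though the steps needn't be equal. A repeated-measures comparison across the 30 rats is well suited to detecting that decline.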